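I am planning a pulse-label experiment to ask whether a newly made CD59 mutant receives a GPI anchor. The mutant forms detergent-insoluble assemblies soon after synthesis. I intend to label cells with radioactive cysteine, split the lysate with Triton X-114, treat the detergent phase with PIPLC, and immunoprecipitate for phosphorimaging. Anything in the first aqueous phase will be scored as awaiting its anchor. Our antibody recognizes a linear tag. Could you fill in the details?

Your scoring rule could count anchored molecules as unanchored. Aggregates can stay aqueous, probably by enclosing their lipids, and this happens in the tube regardless of the detector. Put a denaturation step ahead of the first split, then use that split to dispose of the denaturant.

After labeling, extract each 35-mm well for 30 minutes on ice with 400 µL of 2% Triton X-114 in PBS, pH 7.4. Clarify at 16,000 × g for 2 minutes at 4°C, and set aside a portion to partition untreated. For each reaction, incubate 120 µL extract with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature, giving 3 M.

Next add 150 µL of the 2% buffer and 1,000 µL of 0.1% Triton X-114 in PBS. Do not digest yet, as the remaining 0.5 M guanidine can block cleavage. Warm for 10 minutes at 37°C, centrifuge without cooling at 21,000 × g for 10 minutes, and carefully remove the entire aqueous phase. Bring the roughly 50 µL droplet to 600 µL with 0.1% buffer and clear it on ice. This lowers guanidine to around 0.04 M.

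Incubate paired reactions with and without 8 U PIPLC for 2.5 hours at room temperature, then split the phases again. Adjust the fractions to matching volumes and detergent concentrations, immunoprecipitate, and run equal shares for phosphorimaging.

Score anchoring by enzyme-dependent loss of label from the detergent phase. Also immunoprecipitate an endogenous anchored protein. If it fails to move, suspect guanidine carryover or dead enzyme, and repeat with an extra wash.

Support for this procedure is limited to qualitative blots of a few mutants. Pilot it by comparing untreated and denatured partitioning and checking recovery against input, and do not assume that band ratios give the percentage anchored.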